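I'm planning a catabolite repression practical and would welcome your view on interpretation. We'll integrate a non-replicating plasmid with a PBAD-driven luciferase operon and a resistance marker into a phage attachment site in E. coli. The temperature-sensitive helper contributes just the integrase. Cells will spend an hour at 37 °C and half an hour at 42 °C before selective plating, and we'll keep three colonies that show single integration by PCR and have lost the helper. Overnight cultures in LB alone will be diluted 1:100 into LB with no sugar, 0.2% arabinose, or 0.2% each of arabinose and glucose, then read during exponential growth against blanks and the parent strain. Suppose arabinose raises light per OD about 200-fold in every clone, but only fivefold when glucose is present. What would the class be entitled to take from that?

Let's first ask whether we could lose the reporter without selection. Efficient excision needs integrase and excisionase, and our helper supplied only integrase and is gone. Even a generous loss rate of one in ten thousand per generation, over roughly 30 generations, affects only 0.3% of cells. We would need about 97% loss, specifically in glucose, to mimic this result.

Could the sugar run out? We have about 11 mM glucose and 13 mM arabinose. At an OD of 0.4, we have made roughly 0.15 g/L of dry cells, using perhaps 0.3 to 0.5 g/L of the 2 g/L supplied, so both sugars last through our readings.

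Glucose could also alter light production through acidity, oxygen demand or reductant supply. During exponential growth we might allow roughly twofold for that, far short of the 40-fold difference we see.

So the class can conclude that arabinose strongly induces the PBAD reporter and that glucose cuts induced output about 40-fold, to 2.5%, in all three clones. That is the expected signature of catabolite repression, strong but incomplete. Reduced cAMP–CRP activation is the established explanation, although we haven't tested that mechanism directly.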